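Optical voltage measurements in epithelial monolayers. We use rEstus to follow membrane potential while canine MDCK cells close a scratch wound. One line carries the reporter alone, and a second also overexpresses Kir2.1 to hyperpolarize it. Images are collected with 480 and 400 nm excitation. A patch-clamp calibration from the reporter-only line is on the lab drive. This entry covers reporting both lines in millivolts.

1. Do not apply the stored curve to the Kir2.1 line. This channel can compress an ASAP-type reporter's response and move its midpoint positive at controlled voltage. Excitation ratios are distorted too, so identical ratios need not mean identical potentials.
2. Calibrate each line separately, at the channel expression used for wounding. Clamp isolated cells from −120 to +80 mV and fit a sigmoid to ratio against voltage. The evidence comes from overexpression in only two cell lines, so measure the effect in ours.
3. Plot each cell's response range against current density at −120 mV. If the range falls as current rises, one curve may not serve even that line.
4. Test nonconducting Kir2.1-V302M if you suspect poor clamp. Suppression does not require current, so it persists with this mutant, whereas errors from large currents disappear.
5. If interference appears, rebuild with Kir2.2, titrated against electrode measurements of resting potential, or use rEstus2s-A79W. The channel interferes weakly, and the single mutation makes that sensor largely resistant. Recalibrate before converting any images.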